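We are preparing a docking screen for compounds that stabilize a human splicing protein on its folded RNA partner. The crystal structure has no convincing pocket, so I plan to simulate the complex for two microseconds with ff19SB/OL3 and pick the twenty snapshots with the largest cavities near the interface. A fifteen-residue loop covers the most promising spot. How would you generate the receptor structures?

Selecting the biggest cavities will also select any damage, so choose your water carefully. Avoid polarizable O3P here, as it can disorganize such loops within hundreds of nanoseconds. Generate replicas in fixed-charge OPC, plus a parallel set with ff14SB/OL3 in SPC/E, because OPC itself may open interfaces and intricate RNA folds over microseconds. That warning rests on little interface data, so check your own interface contacts, RNA tertiary contacts and protein-only RMSD from start to finish. View the loop directly, and prioritize pockets that recur in both setups with the surrounding structure intact.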